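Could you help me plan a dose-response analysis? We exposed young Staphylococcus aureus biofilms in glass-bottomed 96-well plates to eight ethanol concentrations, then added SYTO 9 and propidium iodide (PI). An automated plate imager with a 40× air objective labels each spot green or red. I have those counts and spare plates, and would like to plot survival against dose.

Plot the green fraction as an upper bound on survival among imaged cells, and the red as a lower bound on damage. PI fails to displace the SYTO 9 bound at a cell's boundary, so damaged cells apparently devoid of nucleic acids remain as green rings. Your imager cannot tell these from filled cells. I suggest the following plan.

1. Examine parallel samples by structured illumination, including untreated and killed controls. The evidence for rings is qualitative and differs among laboratories, so establish whether your conditions produce them.
2. Using separate channels, tally green interiors lacking PI (I), red interiors regardless of rim (R), and empty green rings (H).
3. Calculate the intact fraction, I/(I+R+H), at every dose. Scoring rings as live multiplies it by 1+H/I, and that factor may change with concentration, distorting your curve.
4. Image one field after DAPI, again after PI, and finally after SYTO 9, which goes last because 405 nm light excites it too. Empty cells should appear only in the final image.
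5. Look for red shells surrounding green cells. If these are common, withdraw both bounds.
6. Back any survival curve with colony counts.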